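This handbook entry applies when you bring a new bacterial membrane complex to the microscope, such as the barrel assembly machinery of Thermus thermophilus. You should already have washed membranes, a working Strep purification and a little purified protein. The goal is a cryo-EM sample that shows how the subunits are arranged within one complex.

Particles on a grid reflect every contact made since extraction. Surfaces freed from the membrane can stick together, producing dimers that never existed in the cell. Removing these afterward costs yield.

1. Examine your current sample by blue-native PAGE. Stop if it is monomeric or its oligomer is native, since neither needs correcting.
2. Ramp aliquots with different additives from 20 to 95 °C at 1 °C per minute, including water and buffer controls. Record both aggregation and unfolding, because an additive may improve only one.
3. Test hits in a cold purification, since heat tolerance does not prove that particles are single. Start with 200 mM arginine, which favors monomers of the fungal mitochondrial counterpart but needs verifying elsewhere.
4. Most importantly, supply the additive before the detergent and keep it through affinity elution, because reversal of pairing is uncertain. Recheck the pH, which arginine can shift.
5. Leave it out of size exclusion, then compare treated and untreated concentrates on a blue-native gel to see whether the benefit lasts.
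6. Adopt the lowest effective dose, and confirm by SDS-PAGE that no subunit was stripped away.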